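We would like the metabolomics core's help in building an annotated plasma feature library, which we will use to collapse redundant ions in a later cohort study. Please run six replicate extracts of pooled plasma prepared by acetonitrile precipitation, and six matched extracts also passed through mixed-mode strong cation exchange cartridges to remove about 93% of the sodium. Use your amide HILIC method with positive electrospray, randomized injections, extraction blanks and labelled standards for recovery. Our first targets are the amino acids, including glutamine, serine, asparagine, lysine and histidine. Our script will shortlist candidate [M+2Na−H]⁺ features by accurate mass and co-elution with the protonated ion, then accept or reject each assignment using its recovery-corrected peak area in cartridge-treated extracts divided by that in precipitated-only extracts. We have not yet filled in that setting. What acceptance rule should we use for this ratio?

Removing 93% of the sodium makes it tempting to expect a ratio near 0.07, or even 0.005 for an ion containing two sodiums. Either figure assumes that the sodium available during ionization follows the total in the extract, and I doubt that holds on our column.

Amide HILIC retains sodium, so the sodium from plasma elutes as a band. An amino acid within that band meets a large excess, and its disodium ion should fall after cleanup. One eluting elsewhere draws mostly on sodium from solvents, glass and tubing, which the cartridge does not touch. Its perfectly real adduct could give a ratio near one. Even within the band, the remaining sodium may sustain substantial adduct formation, while reduced suppression raises the signal. I could therefore see a true adduct falling, holding steady or rising, and I would not expect glutamine and serine necessarily to behave like the later eluting lysine and histidine.

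I am less worried about losses on the cartridge, since your labelled standards track those. Randomization deals with drift, the blanks reveal cartridge contaminants, and six replicates should give reasonable precision. None of these, however, makes the ratio specific to sodium adducts. An unrelated ion that the cartridge removes would also fall, and could pass a depletion threshold.

So I am fairly confident that any single cutoff would reject real adducts according to where they elute. Those would then survive in your cohort data as apparently independent metabolites, which is what the library is meant to prevent.

The labelled standards offer a more direct test. A carbon or nitrogen labelled amino acid elutes with its natural counterpart and meets the same sodium at the same moment, so both should form the disodium ion in about the same proportion.

I would leave the ratio filter switched off and keep that number only as an annotation. Accept a shortlisted feature when the matching labelled standard shows the corresponding mass-shifted adduct, with the same peak shape and an adduct to protonated ion proportion that agrees within replicate error in each preparation. Where there is no matching standard, keep the candidate as provisional and do not collapse it yet.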